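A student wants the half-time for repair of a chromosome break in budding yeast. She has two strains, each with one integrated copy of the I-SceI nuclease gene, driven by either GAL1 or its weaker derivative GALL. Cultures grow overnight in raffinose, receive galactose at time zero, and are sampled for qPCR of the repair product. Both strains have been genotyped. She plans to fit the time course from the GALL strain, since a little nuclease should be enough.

**1. What must hold for the half-time to be meaningful, and which strain is the better bet?**

Cutting must begin at time zero, which favors GAL1. Although about 50-fold weaker when induced, GALL leaks more in raffinose. Repression there depends on Gal80, which needs two adjacent Gal4 sites to act fully. GALL keeps only one of the pair, the probable cause of its leak. Overnight cutting would mix old repair events with new ones.

**2. How can she compare the promoters?**

She should drive the same stable fluorescent protein from one verified copy of each, because a degron would hide weak leak. Leak is the steady-state raffinose signal divided by the fully induced GAL1 signal, after subtracting from each the autofluorescence of reporter-free cells in the matching medium.

**3. Does a dark reporter justify fitting the curve?**

No, because rare cuts can still occur. She should maintain the strain on glucose, then measure repair product after raffinose growth and in an uninduced culture at the last time point. If either is substantial, she should shorten the raffinose period and repeat.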